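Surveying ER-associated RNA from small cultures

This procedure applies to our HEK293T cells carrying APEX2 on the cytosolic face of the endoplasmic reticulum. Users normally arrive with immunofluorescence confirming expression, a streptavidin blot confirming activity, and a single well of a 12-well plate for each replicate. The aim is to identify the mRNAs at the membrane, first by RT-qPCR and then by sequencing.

A quick run at the familiar 0.5 mM probe concentration would understate how much RNA these wells can supply. A quick rescue with 5 mM biotin-phenol would brighten the blot while making distant RNAs look local. Use 5 mM biotin-aniline, which improves yield without evident loss of specificity.

1. Choose the enzyme. For new constructs, L242F offers up to about twice the RNA. Image it, since it leans slightly more toward the cytoplasm.
2. Incubate in medium containing 5 mM biotin-aniline for 30 minutes at 37°C. This choice matters most. Cells tolerate the probe alone well. Initially, run 0.5 mM alongside it, as 5 mM is not an established optimum.
3. Apply 1 mM hydrogen peroxide for 10 seconds. The complete reaction is toxic, and with L242F a full minute adds little.
4. Wash three times in 10 mM ascorbate, 10 mM azide and 5 mM Trolox to halt labeling.
5. Extract immediately to limit degradation, and use DNase so that DNA cannot amplify. Reserve input, then capture on streptavidin.
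6. Calculate percent recovery as 100 × k × 2^(Ct_input − Ct_enriched), assaying equal cDNA fractions. To correct for sampling, k is the input mass reverse transcribed, divided by the pulldown input mass, divided by the eluate fraction reverse transcribed.
7. Divide recovery of a secretory-pathway mRNA by that of XIST, since yield alone says nothing about location. Retain 5 mM if yield increases and this ratio is maintained.
8. Sequence an identically labeled cytosolic APEX2 control, because passing RNAs also get tagged. Set the cutoff by ROC analysis of known positives and negatives, and verify new hits by single-molecule FISH.

When cells are abundant, ordinary APEX2 with 0.5 mM biotin-phenol for 10 seconds remains reasonable at the ER. Extra RNA need not mean more transcripts identified.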